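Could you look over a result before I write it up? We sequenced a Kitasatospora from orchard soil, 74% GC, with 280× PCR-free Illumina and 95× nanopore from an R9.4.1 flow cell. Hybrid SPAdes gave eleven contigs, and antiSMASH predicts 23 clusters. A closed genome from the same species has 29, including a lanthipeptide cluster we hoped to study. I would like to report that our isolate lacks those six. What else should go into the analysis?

Assemble the nanopore reads by themselves, with Canu for example, before reporting any loss. SPAdes builds its graph from Illumina data and uses long reads chiefly to choose paths through it. At 74% GC, poorly sampled stretches can drop out, potentially taking over a tenth of the genome. Your depth, library preparation and contig count cannot exclude that, and the comparator may just be more complete.

Repeat the assembly on subsets, say 30×, 50× and 70×, to see whether length and contiguity level off. GC-rich genomes may need the upper end of that range. Then continue as follows.

1. Correct the new assembly with Pilon and your Illumina reads. Your flow cell leaves indels that can both hide clusters and create false ones. Distrust frameshifts wherever short reads fail to map uniquely, as those regions stay uncorrected.
2. Align it to the SPAdes contigs. After excluding contaminants and duplicated ends, calculate (long-read length − hybrid length) / hybrid length. Added regions with ordinary nanopore depth and scant Illumina depth point to library bias.
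3. Run antiSMASH on both, since either can miss a call. Pair clusters by nucleotide alignment, which tolerates frameshifts, and mark split or contig-end clusters before counting.
4. Map raw nanopore reads to the closed genome and inspect all six loci. Coverage from end to end indicates presence. No cluster-specific coverage supports absence, especially if reads run directly from one flank into the other.
5. Claim absence only where that mapping and the long-read assembly agree. Describe unresolved cases as "not detected in this assembly", naming the assembler.

Your original count may survive. The evidence for this problem is thin and differs between labs, with nearly complete hybrids possible at 30–68% GC. Steps 2–4 will tell you how your isolate behaves.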